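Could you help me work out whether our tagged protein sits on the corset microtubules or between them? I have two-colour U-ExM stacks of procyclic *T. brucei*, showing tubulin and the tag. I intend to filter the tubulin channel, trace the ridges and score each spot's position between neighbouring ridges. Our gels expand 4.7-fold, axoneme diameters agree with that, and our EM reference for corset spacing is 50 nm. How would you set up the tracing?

The usual choice is a filter centred on EM spacing times gel factor, here 235 nm, but that can exclude your real signal. Corset microtubules generally end up around 300 nm apart, an apparent sixfold expansion, even when axonemes follow the gel. A mistuned filter can draw ridges in the wrong places, making a protein on the microtubules seem to lie between them.

Tune it from the tubulin images instead.

1. Crop roughly ten areas where the corset lies level, close to the coverslip, and average the slices through that layer.
2. In each Fourier spectrum, find the dominant band across the stripes, allowing periods from 190 to 470 nm.
3. Reconstruct each crop from that band, then from the remainder. Only the first should show clear microtubules.
4. Centre your filter on the average period, with room for all the crops. Expect about 240–380 nm, but trust your measurements, as support for that range is limited.

Now trace and score. Express positions as fractions of the local ridge separation, since dividing by 4.7 will not reliably give native distances.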